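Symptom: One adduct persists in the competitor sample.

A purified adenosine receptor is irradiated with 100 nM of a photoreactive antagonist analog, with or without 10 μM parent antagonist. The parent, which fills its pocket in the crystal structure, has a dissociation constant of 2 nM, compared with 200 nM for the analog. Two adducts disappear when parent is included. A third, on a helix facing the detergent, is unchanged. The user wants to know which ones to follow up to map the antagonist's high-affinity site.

Likely cause: The third adduct reflects nonspecific or probe-specific labeling. Follow up the two protected adducts.

Persistent labeling can conceal a real site when the parent is small, hydrophobic and weakly binding. Such a parent may compete poorly with a tighter probe, or leave room for the probe beside it. This antagonist binds 100 times more tightly than its analog and fills the pocket, so the ordinary reading of the competition control holds.

Action:

1. Confirm the expected protection. The fraction of labeling remaining at equilibrium is (1 + P/Kp)/(1 + P/Kp + L/KL), where P and L are free probe and parent concentrations and Kp and KL are their dissociation constants. Taking the added concentrations as approximately free gives 1.5/5001.5, or about 0.03%. Labeling from within this pocket should vanish.
2. Quantify each peptide in replicate as labeled peak area divided by the sum of labeled and unlabeled areas. Check that the unlabeled forms of the two protected peptides are still detected in the competitor sample. List regions without coverage as untested.
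3. Keep the two protected adducts. Record the third as not competed and leave it off the mutagenesis list. It needs no probe titration to answer this question.
4. Dock the analog into the antagonist-bound structure and compare its pose with the parent's. Allow for labeled residues sitting one or two helical turns from the parent's contacts.
5. Mutate the residues lining that pocket. Measure expression and baseline signaling along with antagonist potency, because a misfolded receptor can also lose its response.

The unchanged adduct does not mean that the experiment failed, and there is no reason to repeat it with more competitor.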